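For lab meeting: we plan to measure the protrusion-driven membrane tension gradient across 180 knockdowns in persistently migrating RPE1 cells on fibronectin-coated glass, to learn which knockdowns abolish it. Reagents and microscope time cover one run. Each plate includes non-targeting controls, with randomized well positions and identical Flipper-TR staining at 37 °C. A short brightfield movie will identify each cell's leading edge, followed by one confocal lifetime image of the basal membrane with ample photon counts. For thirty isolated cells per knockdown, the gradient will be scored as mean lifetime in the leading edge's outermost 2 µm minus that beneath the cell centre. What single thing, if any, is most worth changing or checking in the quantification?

I need a score that falls to zero when the protrusion-driven gradient disappears. Photon counts are ample, staining and temperature are matched, and wells are randomized, so I am not worried about fitting noise or plate position. Thirty cells should give a reasonable mean. Flipper-TR responds to lipid composition as well as tension, but subtracting within each cell should largely remove any uniform shift caused by a knockdown.

What would edge minus centre read in a cell with no protrusion-driven gradient? I cannot assume zero. A lamellipodium is only about 0.2 µm thick, well below confocal axial resolution, so the edge signal includes both upper and lower membranes. At the centre I collect mainly basal membrane, perhaps with some internalized dye. Adhesion and lipid packing can also differ between these regions. The score therefore mixes the effect of protrusion with the effect of simply being at an edge.

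Non-targeting controls do not separate the two, because they contain both. A knockdown could abolish the protrusion component yet retain an edge offset and be missed, while one that alters spreading could look like a hit. More cells would only measure that mixture more precisely, and there is no second run to sort it out.

I do already have a better reference in the data. The cells are isolated, so their whole perimeter is free, and the movie shows which stretches are advancing. An identical 2 µm band along a stationary side edge shares much of the front's geometry without protruding. The match is imperfect, since side edges can be thicker, but it is much closer than the centre and costs no microscope time. I would avoid the retracting tail, which has its own mechanics.

I would make the primary score leading edge minus non-protruding edge within each cell. With only the centre as reference, there is a real risk of ranking knockdowns by cell geometry and calling it tension.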